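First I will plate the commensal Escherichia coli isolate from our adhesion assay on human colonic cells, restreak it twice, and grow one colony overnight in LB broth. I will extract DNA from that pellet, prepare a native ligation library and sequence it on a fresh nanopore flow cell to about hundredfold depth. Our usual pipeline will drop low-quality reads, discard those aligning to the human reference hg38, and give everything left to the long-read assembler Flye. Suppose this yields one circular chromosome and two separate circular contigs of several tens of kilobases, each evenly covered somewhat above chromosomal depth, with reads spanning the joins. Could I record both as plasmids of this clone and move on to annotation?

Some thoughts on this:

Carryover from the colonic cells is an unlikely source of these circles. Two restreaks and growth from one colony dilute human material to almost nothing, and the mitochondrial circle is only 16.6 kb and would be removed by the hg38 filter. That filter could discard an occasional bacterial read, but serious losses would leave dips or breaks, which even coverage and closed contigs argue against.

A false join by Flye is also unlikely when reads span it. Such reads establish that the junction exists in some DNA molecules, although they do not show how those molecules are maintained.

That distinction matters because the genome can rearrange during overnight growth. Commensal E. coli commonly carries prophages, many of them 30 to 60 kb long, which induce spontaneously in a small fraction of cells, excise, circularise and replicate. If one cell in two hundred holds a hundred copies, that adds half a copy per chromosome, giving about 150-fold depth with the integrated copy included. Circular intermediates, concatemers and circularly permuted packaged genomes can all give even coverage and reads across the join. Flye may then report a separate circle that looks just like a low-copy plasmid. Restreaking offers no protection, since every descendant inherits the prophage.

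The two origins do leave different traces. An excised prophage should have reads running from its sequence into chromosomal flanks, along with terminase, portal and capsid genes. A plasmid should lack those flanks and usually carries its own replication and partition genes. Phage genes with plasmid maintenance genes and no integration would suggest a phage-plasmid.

Nothing in the stated result points to induction, however. An integrated prophage would also be present in the chromosome, and long reads at hundredfold depth would usually place it there as a stretch of raised coverage. Here the chromosome closes and both circles stand apart. Induction would require two elements each to assemble separately and each to land just above chromosomal depth. Ordinary low-copy plasmids give that pattern directly, and they are common at this size in commensal E. coli.

Their ownership is also clear. The DNA came from a broth culture of one purified colony on a fresh flow cell, so stray material from the adhesion assay could not supply even coverage above a hundredfold. No further read selection is needed.

Yes, record both as plasmids of this clone and move on to annotation. Confidence is high, and annotation will show their replication genes and any phage content in the normal course of the work.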